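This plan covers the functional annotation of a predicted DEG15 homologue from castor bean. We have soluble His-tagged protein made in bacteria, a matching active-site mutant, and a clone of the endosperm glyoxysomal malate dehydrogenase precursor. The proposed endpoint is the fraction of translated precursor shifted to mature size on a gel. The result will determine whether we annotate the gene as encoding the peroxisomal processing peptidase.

The annotation will instead require processing of both thiolase and glyoxysomal citrate synthase precursors, since even nonspecific proteases can trim malate dehydrogenase correctly in vitro. After three-hour and overnight incubations with fresh enzyme at 30°C, each must show a distinct mature-sized band that buffer and mutant lanes lack. Cleavage of malate dehydrogenase alone will be recorded as "proteolytically active, specificity unproven." Failure will not exclude the proposed function, because bacterial DEG15 can fail despite calcium and calmodulin. The assay is unvalidated for castor bean, so we will seek plant-derived dimer as a positive control.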